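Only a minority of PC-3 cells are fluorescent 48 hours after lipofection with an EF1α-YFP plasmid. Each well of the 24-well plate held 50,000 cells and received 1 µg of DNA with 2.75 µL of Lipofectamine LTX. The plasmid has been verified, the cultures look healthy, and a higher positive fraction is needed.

Reduce the plasmid to 0.1 µg while retaining all 2.75 µL of lipid, and add no carrier DNA. PC-3 cells absorb plasmid well, so adding more probably just strengthens the innate defenses that inhibit expression. Using less can make most cells positive. Because the evidence is limited and the mechanism unproven, verify this with your construct by comparing triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg with lipid fixed. Check positivity, brightness and viable count at 24 and 48 hours, and use the least DNA that gives peak performance.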